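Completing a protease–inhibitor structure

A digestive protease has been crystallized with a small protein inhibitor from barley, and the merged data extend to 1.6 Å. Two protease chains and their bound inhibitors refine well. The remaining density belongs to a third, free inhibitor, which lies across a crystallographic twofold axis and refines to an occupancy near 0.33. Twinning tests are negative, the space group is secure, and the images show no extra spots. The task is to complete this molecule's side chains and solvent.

Such data equally describe the average of an ordered, tripled cell holding one orientation, its symmetry mate and a vacancy. Build there, because no contour level separates the superimposed molecules. If they can alternate along a, reindex as (3h, k, l). Triplicate the ordered chains and include the free inhibitor once, clash-free, all at full occupancy. Crucially, extend the existing free-R flags to unmeasured reflections, so that REFMAC5 fills them with calculated terms and separates the densities. These maps are model-biased, so validate geometry throughout. Keep translated chains identical, and collapse to the true cell, at occupancy 0.33, for deposition.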